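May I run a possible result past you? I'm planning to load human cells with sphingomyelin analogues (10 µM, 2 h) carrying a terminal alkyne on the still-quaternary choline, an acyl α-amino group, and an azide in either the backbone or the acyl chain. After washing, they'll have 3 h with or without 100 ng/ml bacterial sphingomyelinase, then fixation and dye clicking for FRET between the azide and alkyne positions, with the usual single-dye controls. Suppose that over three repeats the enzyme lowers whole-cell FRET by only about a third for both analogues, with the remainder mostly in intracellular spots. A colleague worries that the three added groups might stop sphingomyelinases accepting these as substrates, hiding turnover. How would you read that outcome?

Your FRET signal needs a headgroup dye within a few nanometres of a dye on the ceramide portion. Cleavage releases the alkyne-bearing phosphocholine, which has no amine to fix it and should wash away, while the azide-bearing ceramide stays. Hydrolysis should therefore lower FRET with either analogue.

Your colleague's concern is reasonable for such a modified lipid, but if the enzyme could not accept it, treated and untreated cells should look much the same. Cleavage of native sphingomyelin could rearrange the membrane and alter FRET between neighbouring probes, but it would leave transfer within each intact molecule in place. That is a strained explanation for a reproducible loss of a third with both azide positions. Keeping the choline quaternary also preserves an important recognition feature.

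Could slow cleavage explain why the drop is only partial? If so, you would expect plenty of FRET to remain along the cell outline. Yours remains mostly in intracellular spots. The added enzyme acts mainly on the outer leaflet of the plasma membrane, and the probe has had two hours to be internalised before meeting it. Even complete surface cleavage would leave that pool largely untouched. Crowding in vesicles may also boost FRET between molecules, so a one-third fall need not mean that exactly a third was hydrolysed.

I would read this as both analogues being accepted by bacterial sphingomyelinase, with the accessible surface pool largely cleaved and the remainder mostly uncleaved probe out of its reach. You can check this in the same images by measuring the outline and spots separately, expecting the headgroup-to-ceramide dye ratio to fall mainly at the outline. The result does not establish native cleavage rates or how well the cells' own sphingomyelinases accept the analogues, which would need a separate assay if you want to measure endogenous turnover.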